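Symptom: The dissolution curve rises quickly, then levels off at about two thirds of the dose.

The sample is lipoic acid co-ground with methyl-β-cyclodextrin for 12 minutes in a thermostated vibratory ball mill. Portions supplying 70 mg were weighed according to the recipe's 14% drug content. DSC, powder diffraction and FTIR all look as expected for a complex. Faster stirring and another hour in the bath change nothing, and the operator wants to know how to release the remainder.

Likely cause: The remainder may never have entered the vessel. Milling can destroy a large fraction of lipoic acid, probably because impact points heat and shear it whatever the thermostat reads. The damaged material can still lack a melting peak, diffract weakly and show a carbonyl shift. No change to the bath will recover absent drug.

Remedy:

1. Measure content before anything else. Sonicate several samples of fresh powder in methanol and water (50:50 by volume), filter, and quantify by HPLC at 215 nm. Treat unground ingredients identically to verify the extraction.
2. Divide the intact drug found by the sample mass to obtain loading. Divide this by 0.14 for recovery, accounting for water gained or lost. Recovery close to the plateau suggests that everything present dissolved.
3. Exclude simple explanations for a low value. Sonicate longer, and analyze rinses of the balls and jar, as lipoic acid can stick to surfaces.
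4. Reweigh using powder mass = 70 mg / measured loading. If loading were 0.10, for example, you would need 700 mg instead of 500 mg.
5. Replace the process when the deficit is large. Topping up also raises the amount of cyclodextrin and any decomposition products. Where milling is unavoidable, reduce the energy and sample over time, looking for a point at which crystals are gone but content holds.
6. Try drying from solution. Dissolve the cyclodextrin and then the drug, 1 g altogether, in 50 mL of water at 40 °C. Freeze-dry one lot, spray-dry another with a 120 °C inlet and 54 °C outlet, and compare recoveries. Brief exposure and evaporative cooling probably protect the sprayed drug.
7. Repeat the test and confirm that dissolved and undissolved drug sum to the assayed amount.

Caution: Low recovery is only indirect evidence of degradation, and no standard correction factor exists. Assay each batch.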